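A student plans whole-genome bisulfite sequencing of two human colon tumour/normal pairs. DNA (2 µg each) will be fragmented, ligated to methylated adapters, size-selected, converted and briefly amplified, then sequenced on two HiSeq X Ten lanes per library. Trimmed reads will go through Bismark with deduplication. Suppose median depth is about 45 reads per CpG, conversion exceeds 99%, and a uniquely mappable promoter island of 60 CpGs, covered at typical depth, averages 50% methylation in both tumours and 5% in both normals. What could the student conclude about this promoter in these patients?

Bisulfite converts unmethylated cytosine to uracil, which is read as thymine, while methylated cytosine is still read as cytosine. The methylation level at a CpG is therefore the fraction of reads that retain C. With about 45 reads at each of 60 CpGs, the island average is well measured, even though neighbouring sites share reads. Incomplete conversion adds less than one percentage point.

Would software other than Bismark give a different answer? Workflows differ mainly in how they handle ambiguous alignments, read ends and thin coverage. In a uniquely mappable, deeply covered island, that might shift the average by roughly a few points, and in much the same way for tumour and normal. It could not create a gap of 45 points.

The student can conclude that this promoter is hypermethylated in both patients' tumours relative to their matched normal tissue, rising from nearly unmethylated to about half methylated. The 50% is an average over all the alleles and cells in each tumour sample, and the change is large and consistent in both pairs.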